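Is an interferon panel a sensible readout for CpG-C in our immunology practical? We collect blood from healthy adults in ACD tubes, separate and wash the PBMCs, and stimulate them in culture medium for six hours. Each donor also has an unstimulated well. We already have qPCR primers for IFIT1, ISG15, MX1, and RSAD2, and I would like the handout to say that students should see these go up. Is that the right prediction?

Yes, keep that prediction and use the primers you have.

The time to doubt it is when the stimulation takes place in ACD whole blood. There, six hours with an oligonucleotide such as CpG-C or ORN-8L tends to give mainly IL-1/NF-κB transcripts and little interferon, although the small molecules R837 and R848 still induce an interferon signature. Labs disagree about how general this is, so compare blood and PBMCs from the same donors if you ever drop the separation step.

You wash your PBMCs before adding the agonist, so the stimulation does not happen in whole blood. CpG-C is a well-established interferon inducer in your preparation. Plasmacytoid dendritic cells sense it through TLR9 and release type I interferon, which turns on your four genes in surrounding cells.

Have students normalize each gene to a stable reference gene, calculate its fold change over the same donor's unstimulated well, and report the percentage of the panel induced at least twofold. An ordinary rehearsal before class will confirm that your dose and reagent lot work.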